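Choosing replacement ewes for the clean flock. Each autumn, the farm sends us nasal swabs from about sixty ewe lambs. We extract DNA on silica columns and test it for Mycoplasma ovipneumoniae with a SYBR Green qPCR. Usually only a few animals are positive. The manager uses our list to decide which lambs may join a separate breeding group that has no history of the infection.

1. Test every extract both undiluted and at 1:10, above all the apparent negatives. Inhibitors can survive the column and silence a reaction completely, so dilution may reveal several times as many infected lambs.
2. Score a lamb positive if either well amplifies with the correct melt peak. Weak positives may appear only in the undiluted well.
3. Subtract undiluted Cq from diluted Cq. Tenfold dilution should cost about 3.3 cycles, and clearly less indicates inhibition.
4. Count the positives unique to each well, because the worst extracts give no undiluted Cq. Evidence for the gain is limited, so return to undiluted testing if nothing is rescued and shifts stay near 3.3.
5. Request nasopharyngeal swabs from the remaining candidates and test them both ways. Even diluted nasal extracts can miss most carriers, while deeper swabs give more target and less inhibition.
6. Check a subset, including negatives, by nested rpoB PCR and sequencing, to look for missed infections.
7. Report nasal negatives as "shedding not detected". They cannot justify admission to the clean flock.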